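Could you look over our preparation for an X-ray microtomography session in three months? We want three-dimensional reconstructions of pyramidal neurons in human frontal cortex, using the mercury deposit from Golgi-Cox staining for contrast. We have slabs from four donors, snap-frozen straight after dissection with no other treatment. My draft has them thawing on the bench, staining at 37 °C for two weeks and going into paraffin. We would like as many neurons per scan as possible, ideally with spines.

Unfixed brain that has been frozen digests itself rapidly once it is warm, probably faster than the stain can penetrate. Your scanner can only record what survives to be impregnated. At 37 °C, expect a small fraction of the neurons you could have had and hardly any spines. Room temperature is also too warm, so stain near 0 °C.

1. Make a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate, and chill it. Use a fume hood and collect the toxic waste. Do not substitute a silver nitrate variant, which tends to label vessels in the cold.
2. Thaw each slab only enough to trim it to 3 mm, and immerse it at once. Include spare pieces.
3. Stand the sealed jars in ice water in darkness, and keep replenishing the ice. A 4 °C refrigerator is a reasonable fallback.
4. Replace the solution with fresh, chilled stock on days 1, 8, 15, 22 and 28.
5. Remove the tissue on day 30. Cold slows filling, so your two weeks would leave spines and branches incomplete.
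6. Give the spares three days in 30% sucrose and cryosection at 100 µm. By light microscopy, measure somata per field, spines per 100 µm and Sholl intersections. Judge completion by spines and branching, since soma counts level off earlier.
7. Embed the scanning pieces in paraffin. When segmenting, exclude the stained vessels that occur in unperfused tissue.

The price is somewhat shorter visible dendrites. If full reach matters, stain a warmer test piece from the same donor, region and depth. That comparison is useful anyway, because the evidence is thin and mainly cerebellar. Frontal cortex can be stained cold and imaged, but the gain there is unmeasured. Finally, confirm that your X-ray system resolves spines, since seeing them optically does not guarantee it.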